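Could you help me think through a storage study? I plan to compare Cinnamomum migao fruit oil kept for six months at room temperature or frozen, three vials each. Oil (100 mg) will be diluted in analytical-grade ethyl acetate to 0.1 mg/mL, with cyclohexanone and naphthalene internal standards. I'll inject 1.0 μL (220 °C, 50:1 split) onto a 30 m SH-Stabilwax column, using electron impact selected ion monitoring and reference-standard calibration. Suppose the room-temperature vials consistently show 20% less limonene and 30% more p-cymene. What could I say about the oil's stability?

I'll start with whether there is enough to measure. One microlitre at 0.1 mg/mL contains 100 ng of oil, and the split leaves about 2 ng on the column. A constituent at 1 to 10% gives roughly 20 to 200 pg, which is comfortable for selected ion monitoring and far below overload. The solvent expands to roughly 0.3 mL, which fits an ordinary split liner. Calibrated precision of around 5% is well below your differences.

Could the hot inlet make p-cymene? The sample spends only about a second there, and both groups get the same treatment. Peroxides accumulated in the warm vials might decompose on injection, but they would have to yield nearly a third of the existing p-cymene, and their presence would itself mean that the oil had aged.

Next I wonder about evaporation. Limonene and p-cymene both boil near 176 to 177 °C, so a leaky cap should move them in the same direction. It cannot plausibly lower one by 20% while raising the other by 30%. Oxidation can, provided there is enough oxygen. If limonene is roughly 5% of the oil, the loss is about 7 μmol per 100 mg, while each millilitre of air holds about 9 μmol of oxygen. That is feasible over six months, although a full, tightly sealed vial could run short, so the extent will depend on your packaging.

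You could say that the oil is compositionally less stable at room temperature than frozen, with changes consistent with oxidative ageing, and that freezing is the better storage choice. I would report the headspace, closure and light exposure, and express the percentages relative to frozen oil unless you also measure a starting sample. I wouldn't claim that the lost limonene became p-cymene, since any terpinenes or phellandrenes present form it more readily.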